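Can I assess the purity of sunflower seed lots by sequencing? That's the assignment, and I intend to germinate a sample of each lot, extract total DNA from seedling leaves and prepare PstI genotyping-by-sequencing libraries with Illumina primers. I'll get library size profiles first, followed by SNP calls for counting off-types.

Unfractionated leaf DNA is the detail to watch, since mitochondria come along. In a common bean PstI protocol, their DNA produces a strong, dimer-like band near 90 bp, whose template survives any change of reagents. For sunflower, that's only something to check for.

Partial primer annealing is the favored explanation, though a small adapter-ligated mitochondrial fragment hasn't been excluded. I'd choose the same remedy for both.

Should a short band dominate, I'll use my current PCR on total-DNA, nuclear-enriched and water libraries, plus an equal amount of uncut, unligated total DNA, and compare them before size selection. Clean water, with a weaker band and intact smear after enrichment, points toward organelles. A matching product from unligated DNA then indicates direct priming. Its absence favors ligation without excluding mispriming at one end. Otherwise I'll investigate dimers, contamination or unsuccessful enrichment.

Given the organelle pattern, I'll treat ground leaves with buffered 0.5% Triton X-100, pellet at 200 g for 10 minutes and extract that pellet. I'll then anneal and extend long primers at 72°C and retain 200 to 500 bp.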